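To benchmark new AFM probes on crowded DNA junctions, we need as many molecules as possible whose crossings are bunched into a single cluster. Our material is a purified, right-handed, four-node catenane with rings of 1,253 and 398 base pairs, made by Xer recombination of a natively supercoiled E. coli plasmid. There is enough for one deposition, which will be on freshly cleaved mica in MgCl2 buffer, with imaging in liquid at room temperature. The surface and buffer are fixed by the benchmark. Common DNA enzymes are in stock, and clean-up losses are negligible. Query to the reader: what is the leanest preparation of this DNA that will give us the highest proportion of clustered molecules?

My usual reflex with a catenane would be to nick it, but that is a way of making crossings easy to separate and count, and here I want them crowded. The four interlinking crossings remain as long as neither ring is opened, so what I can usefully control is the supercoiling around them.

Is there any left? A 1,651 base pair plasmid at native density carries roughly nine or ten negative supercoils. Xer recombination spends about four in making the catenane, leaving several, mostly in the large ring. As that ring lands, it is flattened, and magnesium holds it loosely enough to rearrange. Must its supercoils still appear as crossings? Only the sum of twist and writhe is fixed, so it could lie open and underwound. The interlinking cannot escape that way. Its right-handed wraps encourage a positive loop in the large ring, which could bunch the crossings, and underwinding would oppose that loop. So I cannot assume that nicking separates the crossings here.

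Mechanics takes me no further, because the balance has to be found by imaging. What little experimental evidence I can go on suggests that few plectonemes survive on magnesium-treated mica, and that catenanes of this geometry cluster more often when nicked. The positive loop is a plausible explanation, though unproven. A small side-by-side deposition would show the difference, but I have material for only one.

I will treat all the DNA with a nicking enzyme that has a site in the large ring, clean it up and deposit it in MgCl2 buffer, expecting a larger clustered fraction. Since a double-strand break would unlink the rings, I will first check the sequence for closely opposed nicking sites.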